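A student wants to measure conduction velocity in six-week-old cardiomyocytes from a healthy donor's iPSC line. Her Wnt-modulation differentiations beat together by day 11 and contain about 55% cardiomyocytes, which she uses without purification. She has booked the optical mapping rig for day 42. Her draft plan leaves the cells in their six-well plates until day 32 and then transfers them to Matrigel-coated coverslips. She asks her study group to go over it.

**1. How does a conduction map arise?**

It records excitation passing through connections that cells rebuilt after dissociation. From roughly day 20, unpurified cultures can lose much of this rebuilding ability. Cells moved on day 32 may form poorly linked clusters, so a healthy line looks slow even after ten days of recovery.

**2. What schedule should she use?**

She should replate on days 12-18 and let the cells age on the coverslips. On day 15, for example, she applies TrypLE for about 5 minutes at 37°C and seeds on Matrigel in RPMI/B27 with 10 µM Y-27632. Mapping follows 27 days later, well beyond the 10-day minimum.

**3. How can she tell whether it worked?**

She should require 1:1 capture and unbroken wavefronts at 60 and 100 bpm, and compare velocity with undissociated day 42 wells. Normal connexin 43 staining is insufficient. Because the age limit rests on limited evidence, she can test her line by replating on days 14, 18 and 24 and mapping everything on day 42.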